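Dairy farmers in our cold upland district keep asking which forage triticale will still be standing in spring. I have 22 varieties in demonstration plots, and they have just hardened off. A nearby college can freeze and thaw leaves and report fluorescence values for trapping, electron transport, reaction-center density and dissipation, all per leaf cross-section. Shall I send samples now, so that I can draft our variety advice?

Wait until late winter, because leaves that have weathered weeks of frost predict survival much better than newly hardened ones. Before spring growth, send about ten undamaged leaves per variety.

When the report arrives, correlate the variety means for trapping, electron transport and reaction-center density with dissipation. If every correlation is negative, favor varieties high in those three measures. Positive or mixed signs suggest that the plants need longer outdoors, so send another batch later. Evidence for this check is limited, so back your recommendations with whole-plant regrowth tests.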